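A flask of Rhodopseudomonas can turn cloudy in kanamycin while most of its bacteria apparently lack the resistance plasmid. This happens with certain constructs, possibly because the drug kills too slowly to clear cells that have shed them. The owner sees growth and assumes that the plasmid is present.

Evolved bacteria can mislead too. Remove a mutation that they need for using a nutrient, preculture them with that nutrient present, and replacement mutants probably spread, making the original seem needless. The mechanisms differ, but in each case growth is credited to a genotype that many of the growing cells don't have.

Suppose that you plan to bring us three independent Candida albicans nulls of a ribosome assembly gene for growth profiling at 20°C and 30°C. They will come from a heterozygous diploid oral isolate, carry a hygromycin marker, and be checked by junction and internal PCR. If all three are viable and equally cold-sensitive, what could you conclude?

Here too, growth would be taken as evidence about an intended genotype, namely the parent minus one gene. Yet independent nulls of this species can all have lost heterozygosity over most of a chromosome, possibly because the deletion kills cells that haven't. How often this happens is unknown, and your PCRs cannot detect it. The result would establish neither that the isolate can live without the gene nor that the deletion causes cold sensitivity.

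Before making either claim, send us genomic DNA from the immediate parent, all three nulls, and controls edited by the same method, including single-allele deletions. We will look genome-wide for tracts where balanced alleles give way to a single one, paying close attention to the target's flanks. Tracts equally common in controls implicate the editing. Tracts restricted to nulls suggest selection, although three clones can match by chance.

If heterozygosity is intact and nothing else is suspect, report the gene as dispensable under these conditions. If all three have large tracts, report viability in that altered background only. Then test cold sensitivity against each clone's add-back, and test essentiality separately by removing a covering copy from a verified heterozygous strain.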